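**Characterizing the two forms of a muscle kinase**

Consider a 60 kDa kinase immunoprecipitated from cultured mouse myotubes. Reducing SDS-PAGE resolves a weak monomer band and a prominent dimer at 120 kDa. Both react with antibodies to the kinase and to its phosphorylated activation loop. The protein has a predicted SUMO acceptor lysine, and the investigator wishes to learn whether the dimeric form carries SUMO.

The customary approach is to keep the dimer intact and probe its band with anti-SUMO, but this can give a false negative. An assembly that resists SDS can hide epitopes even after transfer, presumably because some structure persists. The effect is selective, so a visible activation loop says nothing about access to SUMO or another phosphosite. The remedy is to separate the subunits before probing them.

First, immunoprecipitate in the presence of N-ethylmaleimide, which inhibits SUMO proteases. Wash the beads, divide them equally, and prepare one portion in the usual way as a reference.

Next, give the remaining portions a prolonged incubation in reducing 2× SDS loading buffer (125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue). Reasonable but unvalidated starting times are 5, 15, 30 and 60 minutes at 95°C. If fragments or aggregates appear, incubate longer at a lower temperature.

Blot for the kinase and select the mildest condition that converts nearly all the dimer. Monomer must increase correspondingly, since a vanishing dimer could also reflect protein loss.

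Finally, run the reference and dissociated samples together and probe for kinase and SUMO. Each SUMO adds roughly 15–20 kDa, placing the first conjugate at 75–80 kDa. A signal that emerges on dissociation and coincides with a kinase band supports masking. If the reference already contains abundant modified monomer, isolate the dimer before dissociating it. Verify specificity with a SUMO protease or an acceptor-site mutant, bearing in mind that the mutant may not dimerize. Interpret a negative only when dissociation succeeded and a SUMO-positive control was detected.

The supporting evidence is narrow and qualitative, and the frequency of masking is unknown. The procedure does not measure the fraction of subunits modified, and it is unsuitable for modifications destroyed by heat or reductant.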